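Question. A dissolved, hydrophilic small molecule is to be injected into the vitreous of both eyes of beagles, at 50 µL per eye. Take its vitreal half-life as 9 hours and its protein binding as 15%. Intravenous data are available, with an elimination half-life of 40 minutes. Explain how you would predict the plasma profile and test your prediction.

Model answer. The ocular half-life describes loss from one site, whereas the prediction concerns appearance at another. Whenever material can linger between two sites, its arrival is later and more spread out than its departure.

Here neither dataset covers the journey from vitreous to blood. Joining them directly could put the peak too early and too high, and understate late concentrations. In rabbits, even a rapidly cleared small molecule can peak at 10–24 hours instead of 2, probably because of a slow intermediate stage. Results from other labs are mixed, so in dogs this is a suspicion to test.

I would simulate both direct transfer and a model with a transit compartment between vitreous and plasma, using the dose summed over both eyes. The transit rate would start at the vitreal rate, 0.077 per hour, and vary threefold each way. I would sample densely from the first hour through 27 hours, with a tail to 54. Holding the vitreal and intravenous rates fixed, I would then fit the transit rate to those plasma data and compare the rise, peak and tail under both models.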